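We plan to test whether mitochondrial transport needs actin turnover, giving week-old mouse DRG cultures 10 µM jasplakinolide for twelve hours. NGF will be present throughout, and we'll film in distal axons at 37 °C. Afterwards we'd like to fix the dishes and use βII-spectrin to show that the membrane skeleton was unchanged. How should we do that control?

The usual fear would be disordering of spectrin through NGF deprivation, but your cultures stay supplied.

My concern is that you would certify a structure using a stain that shows only its surviving parts. Places that lose a marker drop out of view. With fluorescent reporter viruses, for instance, dying cells go dark, and the worst infections are counted as no infection.

Likewise, handsome spectrin bands could persuade you that nothing had changed, and you might attribute a transport defect solely to actin turnover. Whereas withdrawal disturbs order without reducing coverage, your dose keeps most regions ordered and, for unknown reasons, leaves others without spectrin.

Co-stain βIII-tubulin and choose axons by that. Stay distal, since healthy proximal axons appear poorly periodic. Then compare drug with vehicle on two separate measures: the share of axon length bearing spectrin, and its periodicity by STORM.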